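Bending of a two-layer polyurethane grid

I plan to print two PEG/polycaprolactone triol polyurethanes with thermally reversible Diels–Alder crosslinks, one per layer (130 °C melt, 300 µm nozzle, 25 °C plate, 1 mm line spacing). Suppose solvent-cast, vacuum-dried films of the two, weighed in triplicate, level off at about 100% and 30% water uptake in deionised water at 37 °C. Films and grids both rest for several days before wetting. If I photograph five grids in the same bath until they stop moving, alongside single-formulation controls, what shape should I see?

I'll start by turning water uptake into length. Taking uptake relative to dry mass and a polymer density near 1.1 g/ml, the two materials swell to roughly 2.1 and 1.3 times their volume, or about 28% and 10% in length. Bonded together, they must accommodate that mismatch by bending, with the thirstier layer outside.

Could melting and printing make the film values misleading? At 130 °C many Diels–Alder links open, and a freshly printed network could swell more. But they re-form on cooling and over several days of rest, so films and grids should reach similar crosslink densities. The openings speed water entry and hold droplets that inflate a wet weight, but equilibrium swelling within a strand depends mainly on PEG content and crosslinking. To abolish or reverse bending, processing would have to erase a more than threefold difference in uptake. I'd expect only a modest shift, which the dimensions of the single-formulation grids would reveal.

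I also wonder whether the layers transmit enough stress to each other. Their shared chemistry lets hot strands weld and crosslink across the interface, so delamination seems unlikely. Contact geometry matters more for the amount of bending. Continuously bonded layers of similar stiffness, about 0.6 mm thick in total, would give a radius of roughly 3 mm. If the layers are perpendicular strands touching only at crossings, bending is generated mainly at those junctions and will be several times gentler.

I expect the grids to curl into an arch or roll, with the 100% uptake layer on the convex outside and the 30% layer inside, and to stay curved while wet. The radius should be roughly millimetres to a few centimetres, with the rolling axis set by strand direction and grid outline. The single-formulation controls should enlarge and end up essentially flat.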